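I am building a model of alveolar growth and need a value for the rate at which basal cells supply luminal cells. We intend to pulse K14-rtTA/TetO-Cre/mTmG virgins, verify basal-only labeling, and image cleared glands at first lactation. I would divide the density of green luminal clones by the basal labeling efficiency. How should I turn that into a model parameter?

First establish whether there is any conversion to fit. This genotype produces small luminal clones at lactation without doxycycline, even though virgin labeling is strictly basal. My own guess is that pregnancy lets the K14 promoter fire in luminal cells.

Image several never-induced mothers matched for genotype, parity and lactation day, and compare clone densities with each mouse as one replicate. If the densities are alike, leak is the better reading. Leave the conversion term out unless traced mice clearly exceed that background and a separate tracing method agrees.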